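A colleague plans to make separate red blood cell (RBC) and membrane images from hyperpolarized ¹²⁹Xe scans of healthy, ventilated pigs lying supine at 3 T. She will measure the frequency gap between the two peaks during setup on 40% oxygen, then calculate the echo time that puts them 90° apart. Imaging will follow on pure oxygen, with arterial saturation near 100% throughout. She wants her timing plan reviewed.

Her echo time will be too short. In pigs, unlike human blood, the RBC shift falls as oxygenation rises. Pure oxygen will narrow her gap from roughly 12 to 10 ppm despite already saturated arteries. Since the echo time is 1/(4Δf), with the gap Δf in hertz, it needs to be about a fifth longer.

She should take spectra at 40%, 100% and 40% again, confirm that the gap recovers, and relate it to measured arterial oxygen pressure. Approve the plan once the timing spectrum and the images use the same inspired oxygen.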